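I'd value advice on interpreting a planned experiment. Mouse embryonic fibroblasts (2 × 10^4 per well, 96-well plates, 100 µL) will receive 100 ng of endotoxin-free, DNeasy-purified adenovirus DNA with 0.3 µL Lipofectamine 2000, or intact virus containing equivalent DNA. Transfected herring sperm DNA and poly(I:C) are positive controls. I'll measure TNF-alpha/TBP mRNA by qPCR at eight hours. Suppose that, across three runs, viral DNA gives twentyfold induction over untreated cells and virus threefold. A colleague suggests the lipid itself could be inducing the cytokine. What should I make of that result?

Your baseline is untreated cells, and both positive controls are also transfected, so nothing in the design isolates the lipid. The question is whether it could plausibly supply much of a twentyfold response.

That is unlikely. Cationic lipids can stress cells and shift inflammatory transcripts, particularly at toxic doses, but 0.3 µL in 100 µL is an ordinary amount for this format. In healthy fibroblasts at eight hours, I would expect lipid alone to change TNF-alpha little, perhaps up to about twofold as a rough estimate. It would have to contribute nearly sevenfold, even if the effects multiplied, to explain the gap between DNA and virus. Meanwhile, 100 ng of long, transfected double-stranded DNA is a strong stimulus for cGAS and STING, which activate NF-kappaB and TNF-alpha transcription in these cells. A lipid-only well is the customary baseline for the figure and is easy to include, but I would expect it to trim the number at most.

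I would read your result as showing that transfected adenovirus DNA induces TNF-alpha mRNA strongly, about six to seven times more than the same amount supplied as intact virus at this time point. That makes sense, because lipofection exposes naked DNA to cytosolic sensors, whereas virions depend on their own entry route and keep the genome largely shielded on its way to the nucleus. Expect herring sperm DNA to induce it too, since this sensing is largely independent of sequence.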